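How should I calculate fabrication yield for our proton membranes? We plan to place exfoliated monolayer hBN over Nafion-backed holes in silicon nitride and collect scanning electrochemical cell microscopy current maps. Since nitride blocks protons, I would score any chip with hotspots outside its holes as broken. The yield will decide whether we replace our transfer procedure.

That rule can fail sound chips and understate your yield. Some wrinkles in monolayer hBN carry proton current across the support, and the hole they connect to may be a neighbour outside your scan. Trace them before scoring, for instance by overlaying a wide atomic force micrograph taken after Nafion coating. Judge hotspots against flat supported crystal clear of wrinkles and rims. Where a hotspot follows a wrinkle to a hole, log it separately and do not count it as a failure. Where that connection is missing, investigate leakage or damage before scoring the chip.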